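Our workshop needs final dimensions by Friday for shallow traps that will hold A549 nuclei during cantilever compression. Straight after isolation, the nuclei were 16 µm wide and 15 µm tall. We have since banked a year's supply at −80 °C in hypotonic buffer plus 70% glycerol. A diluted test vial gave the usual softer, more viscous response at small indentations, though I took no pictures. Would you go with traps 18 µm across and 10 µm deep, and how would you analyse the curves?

I would measure another vial before sending those numbers. Banked nuclei can keep their usual mechanical pattern while staying much smaller, even with the glycerol diluted away.

Start from 0.74 times fresh width and 0.67 times fresh height, or about 12 by 10 µm. Your nuclei could end up level with the rim. Keeping your allowances would mean traps about 14 µm across and 5 µm deep.

Those multipliers have little evidence behind them, so size at least 20 thawed nuclei on the trap material in working buffer, ideally against 20 fresh ones from the same preparation. Average the long and short axes, and obtain height from cantilever contact on and beside each nucleus. Look again after your normal waiting time. Give the workshop a range covering the thawed sizes.

Analyse each curve with a two-plate model including adhesion, with contact radius √(R(2R − h)), where R is that nucleus's half-width and h its height. Plot stiffness against size, and hold storage history, indentation and frequency constant in comparisons. Include a fresh control, since shrinkage may raise the apparent modulus.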